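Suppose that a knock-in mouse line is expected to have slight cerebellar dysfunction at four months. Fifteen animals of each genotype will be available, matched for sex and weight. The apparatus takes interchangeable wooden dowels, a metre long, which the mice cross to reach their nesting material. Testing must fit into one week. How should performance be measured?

Begin by asking whether the task can be completed without the ability under test. When two processes yield the same outcome, damage to one may barely register. For example, two proteases trim the cell-surface protein annexin A2 to nearly the same size. Inhibit either, and a similar band remains on the blot, making an active enzyme seem irrelevant.

A dowel can likewise be crossed in two ways. A mouse too unsteady to walk may crawl, sometimes at about walking speed, so timing alone would understate its deficit. Clasping may also leave fewer opportunities to slip.

Crossing style must therefore be scored first. Train for two days, then film three trials each on 12, 10, 8 and 6 mm dowels, widest first. A blinded observer records a walk (belly clear, paws on top), a crawl (belly dragging or sides clasped) or a failure (fall, jump or rescue). Calculate walked over attempted trials for each mouse, and report times and slips by style. Examine every diameter, because a difference may emerge only at intermediate sizes or only at the narrowest. Findings vary among laboratories, so compare crawled and walked times on the same dowel to learn whether masking occurs in this line.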